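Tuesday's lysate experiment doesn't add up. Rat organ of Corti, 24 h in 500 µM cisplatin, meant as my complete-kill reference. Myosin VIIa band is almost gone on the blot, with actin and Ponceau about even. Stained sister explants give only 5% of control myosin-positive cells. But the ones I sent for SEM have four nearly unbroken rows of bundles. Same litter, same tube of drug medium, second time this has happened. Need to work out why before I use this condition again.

The likeliest explanation is that the hair cells are still there but have lost their myosin VIIa signal, which your blot and counts both depend on. Around 500 µM, cisplatin can deplete it while sparing the cells, probably by blocking protein synthesis, which apoptosis may also need. That applies to neonatal mouse explants, so confirm it in rat.

1. If it's marker loss, you'll see intact bodies and normal nuclei beneath the bundles. Give parallel explants 24 hours without drug and look for myosin returning with stable structural counts. Add a viability dye before calling them dead, since another marker, such as parvalbumin, might fade too.
2. The bundles could be remnants of dead cells that damaged supporting cells haven't cleared. You'd find them above condensed, fragmented or missing nuclei, with little cell body.
3. The SEM explants may have had different exposure, or been imaged in a better-preserved region. This is less likely twice, but compare matched positions and check that mounting and medium depth were the same.

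The quickest test is to add phalloidin and DAPI to your stained sister explants and take stacks from the bundles down through the nuclei. Count each bundle or cuticular plate above an intact nucleus as present, however faint its myosin. Use side views, because supporting cells can die beneath intact hair cells at this dose. Even actin and Ponceau don't establish survival, because hair cells contribute little of the total protein.

Don't use this as your complete kill. A lower dose for longer, such as 50 to 100 µM for 48 to 72 hours, is worth piloting for cleaner loss. If you need a reference with hair cells physically gone, try 1 mM neomycin for 24 hours followed by a day or two of recovery, and check the apex for survivors.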